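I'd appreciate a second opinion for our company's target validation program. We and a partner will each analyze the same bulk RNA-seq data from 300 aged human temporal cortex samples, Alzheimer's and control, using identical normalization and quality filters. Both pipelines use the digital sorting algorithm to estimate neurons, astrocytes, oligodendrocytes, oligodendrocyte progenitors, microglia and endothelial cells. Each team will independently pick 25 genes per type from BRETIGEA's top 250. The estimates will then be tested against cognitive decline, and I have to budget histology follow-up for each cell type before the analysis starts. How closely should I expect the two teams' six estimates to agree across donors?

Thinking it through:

With the samples, normalization and filters shared, disagreement can come only from marker choice. Two random draws of 25 from 250 share just two or three genes, so the teams may be using almost separate panels. The digital sorting algorithm treats each panel's average expression as tracking one cell type. Agreement therefore requires that genes throughout each list vary across donors mainly with that type.

For neurons, astrocytes and oligodendrocytes, that seems safe, since each contributes plenty of RNA and has many distinctive genes. Microglia and endothelial cells are scarcer, but their immune and vascular transcripts are unlike those of their neighbors. Disease activation and RNA quality could bias these estimates, though largely in the same direction for both teams. A few highly expressed genes could dominate a panel, which should usually cost only some agreement.

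Progenitors are harder to defend. They are a small population that shares much of its expression with oligodendrocytes, astrocytes and neurons. Beyond a short list such as PDGFRA and CSPG4, themselves also expressed by vascular-associated cells, I doubt that there are anything like 250 specific markers in aged cortex. A gene can rank highly in isolated progenitors while most of its bulk signal comes from more abundant cells. One team's panel could thus follow neuronal loss and the other's gliosis, and both could correlate convincingly with cognition.

I would expect five estimates to agree well, with correlations of roughly 0.8 or higher, and the progenitor estimates to agree much less, possibly giving opposite associations with decline. I trust that ordering more than the numbers. I would budget routine histology for the five and reserve a direct progenitor count, using PDGFRA with OLIG2, before treating any progenitor association as a target.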